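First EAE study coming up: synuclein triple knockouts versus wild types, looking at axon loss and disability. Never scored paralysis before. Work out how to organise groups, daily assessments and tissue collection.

Assuming a C57BL/6 background, I'd use MOG35-55 EAE in 9 to 12 week old mice, with about 15 immunised and 5 adjuvant-only controls per genotype. Match sex, substrain and housing, and confirm that your wild types aren't C57BL/6JOlaHsd, which lack alpha-synuclein.

- Pilot the induction in wild types, since pertussis toxin potency varies. Typical doses are 200 µg peptide in complete Freund's adjuvant subcutaneously, with 200 ng toxin intraperitoneally on days 0 and 2.
- Weigh and score blind at baseline and daily from day 7, expecting onset around days 10 to 14. Use 0 for normal, 1 for limp tail, 2 for hindlimb weakness, 3 for hindlimb paralysis, 4 for added forelimb weakness and 5 for moribund. Practise with an experienced scorer during the pilot.
- Provide floor-level mash and gel from onset, and check paralysed mice twice daily, including bladders. Agree humane endpoints and how to analyse euthanised mice beforehand.
- Perfuse around day 35, adding a separate, preassigned cohort at days 16 to 18 for acute injury. Sample fixed cord levels for neurofilament, APP, myelin and immune cells, saving a glutaraldehyde-fixed piece for semithin axon counts.

Make cumulative score and axon counts your primary outcomes. Compare axon loss with each genotype's own controls and against inflammation, because the knockout could alter immunity as well as axon vulnerability.

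After contusion, alpha-synuclein knockouts can walk worse despite better axon sparing, possibly from weak dopamine drive. This may not apply to EAE, but if yours show that mismatch, score a further cohort of both genotypes before and 15 minutes after vehicle or the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally). Brief improvement only in treated knockouts, without increased general activity, suggests surviving circuits that lack drive.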